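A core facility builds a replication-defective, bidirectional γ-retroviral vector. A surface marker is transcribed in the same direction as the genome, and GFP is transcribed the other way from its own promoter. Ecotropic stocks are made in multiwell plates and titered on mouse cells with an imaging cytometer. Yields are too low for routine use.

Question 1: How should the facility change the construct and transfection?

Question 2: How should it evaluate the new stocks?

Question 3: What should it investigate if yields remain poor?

Answer 1: The usual approach is to combine every available remedy, but here the combination can do worse than the best remedy alone. The GFP transcript pairs with the genome to form double-stranded RNA. Nodamura virus B2 suppresses the response, while early termination keeps the duplex from forming. Once termination works, B2 has nothing to rescue and can lower titer, perhaps by binding the genome and obstructing packaging.

First, place an intron in the genome's orientation 10–30 nucleotides downstream of the GFP transcription start. Within it, include an antisense polyadenylation signal, trimmed so that genomic transcription continues through it. Next, transfect the transfer, packaging and envelope plasmids with no B2. Keep a separate B2 mix for inverted constructs that lack the insert.

Answer 2: Begin by imaging the producers, which should show almost no GFP. Then seed a known number of target cells, add serial dilutions and select wells with fewer than 20% positive cells. Use this formula:

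Transducing units per mL = positive fraction × cells seeded ÷ supernatant volume in mL.

Compare the brightness of positive cells with an insert-free control. A match indicates that the intron was efficiently removed before packaging.

Evidence for the B2 penalty is sparse, so its size in this design needs measuring. Prepare at least three pairs of stocks with and without B2, holding total DNA constant with empty plasmid. Assess any other additive separately.

Answer 3: Inspect the backbone for splice sites on either side of the packaging signal. These could compete with the new intron, so prefer a backbone without them. If the facility moves to VSV-G, spliced progeny may also transduce the producers and regenerate double-stranded RNA. Applying 20 nM bafilomycin A1 for three hours before the next-day medium change can partly help lentiviral production. For VSV-G γ-retroviral stocks, neither that benefit nor the B2 penalty is established, and both need direct testing.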